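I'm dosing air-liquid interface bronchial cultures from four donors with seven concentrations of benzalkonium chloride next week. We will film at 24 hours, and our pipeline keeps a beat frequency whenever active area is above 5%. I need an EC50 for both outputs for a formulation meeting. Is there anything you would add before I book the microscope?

Book the plate reader too. Your upper doses may kill the epithelium, and dead cultures can still exceed 5% with believable frequencies, since both outputs reflect the same brightness changes. Collect medium for lactate dehydrogenase, film, wash, then measure resistance and resazurin reduction. Calculate viability as 100 × (sample − blank)/(vehicle − blank) within each donor and run. Inserts below 50% with corroborating leakage or barrier collapse should enter neither EC50 fit and be reported as cytotoxic. Because 50% is provisional, confirm it with pilot histology and refit at 30% and 70%.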